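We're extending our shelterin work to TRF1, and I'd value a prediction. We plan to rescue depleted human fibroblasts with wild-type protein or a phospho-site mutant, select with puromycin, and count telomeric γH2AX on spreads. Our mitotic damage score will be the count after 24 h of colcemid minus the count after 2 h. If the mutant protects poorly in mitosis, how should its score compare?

Your score measures growth after a starting point, and takes for granted that the process of interest is still dormant at that point. If a perturbation makes the process begin earlier, the starting value rises and the difference loses whatever has already happened. A real defect can then give a larger score, an unchanged one, or even a smaller one.

With normal shelterin, 2 h is a safe start because mitotic deprotection takes roughly four. But a single substitution in TRF2 seems able to cut that interval short. TRF1 actually promotes mitotic deprotection, and losing it or certain of its phospho-sites lowers the 24 h count, but altering the same complex is still reason to check whether your mutant shortens the lag. If it does, you could miss the mitotic defect and report an interphase one in its place.

Don't treat the 2 h count as interphase background until you have examined untreated nuclei from each line. Score 45 per replicate, with 15 early and 30 late metaphases, over three biological replicates. Make sure that depletion raises nuclear foci and wild-type TRF1 suppresses them, since otherwise a clean mutant result is uninformative.

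Then work out the mutant's excess over the rescue in each of the three assays. If it appears only at 24 h, your score is reasonable. If it appears in nuclei, the early foci may be partly inherited. If it appears at 2 h but not in nuclei, deprotection is probably accelerated, and your score omits its early part.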